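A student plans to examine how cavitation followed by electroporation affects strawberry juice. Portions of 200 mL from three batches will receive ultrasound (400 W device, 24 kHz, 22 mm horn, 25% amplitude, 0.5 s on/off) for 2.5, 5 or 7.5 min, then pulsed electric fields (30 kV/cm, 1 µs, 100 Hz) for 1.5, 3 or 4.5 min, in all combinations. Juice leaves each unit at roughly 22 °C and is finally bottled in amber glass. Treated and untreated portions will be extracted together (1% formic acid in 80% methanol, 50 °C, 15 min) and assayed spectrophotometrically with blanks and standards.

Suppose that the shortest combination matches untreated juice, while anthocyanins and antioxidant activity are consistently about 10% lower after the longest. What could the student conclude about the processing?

My first question is whether heat could explain the loss. If I take 25% amplitude as very roughly 100 W, the longest sonication delivers about 22 kJ, enough to warm 200 mL by 25 to 30 °C if none escaped. But the juice leaves both units near 22 °C, so heat evidently isn't accumulating. Destroying a tenth of the anthocyanins within minutes would need something like pasteurisation temperatures, far beyond any likely unnoticed excursion. Microscopic hot spots in collapsing bubbles are part of cavitation itself.

I also wonder about the 50 °C extraction, but it is brief, acidic and shared by the untreated juice, so it is unlikely to create a loss that depends on processing time.

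I would conclude that the shortest combination causes no detectable change, while the longest lowers measured anthocyanins and antioxidant activity by about 10% under essentially nonthermal conditions. Oxidation by cavitation radicals or electrode reactions is plausible, although these assays don't identify the mechanism. The intermediate combinations should show whether ultrasound time, electric field time or both drive the decline. For retaining these two qualities, the shortest treatment is the better of the two.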